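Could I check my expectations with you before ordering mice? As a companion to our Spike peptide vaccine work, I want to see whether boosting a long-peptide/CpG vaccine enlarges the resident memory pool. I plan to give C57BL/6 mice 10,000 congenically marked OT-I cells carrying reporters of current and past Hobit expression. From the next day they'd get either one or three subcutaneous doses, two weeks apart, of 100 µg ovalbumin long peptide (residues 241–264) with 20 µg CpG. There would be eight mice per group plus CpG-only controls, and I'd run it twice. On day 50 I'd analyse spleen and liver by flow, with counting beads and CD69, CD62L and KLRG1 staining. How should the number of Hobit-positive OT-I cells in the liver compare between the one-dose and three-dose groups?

Dendritic cells trim your long peptide to SIINFEKL and cross-present it, while CpG supplies the inflammatory signal. Each boost re-expands the OT-I cells and sends another wave through the liver, where some express Hobit and settle. Might ovalbumin be a misleading stand-in for Spike? OT-I cells have high affinity, so the size and timing could differ, which would matter if you transferred the numbers directly. But you're asking whether boosting enlarges the pool, and both groups share the same cells and antigen, so the comparison holds. By day 50 the boosted mice are also three weeks past their last dose, beyond the effector peak.

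I'd expect clearly more Hobit-positive OT-I cells in the liver after three doses, roughly severalfold, with very few in CpG-only controls. Most current expressers should be CD69-positive, CD62L-negative and low for KLRG1. Use bead-based counts per liver as your main readout, since boosting also expands circulating cells and percentages could hide the gain. Eight per group, run twice, should be enough, so go ahead and order.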